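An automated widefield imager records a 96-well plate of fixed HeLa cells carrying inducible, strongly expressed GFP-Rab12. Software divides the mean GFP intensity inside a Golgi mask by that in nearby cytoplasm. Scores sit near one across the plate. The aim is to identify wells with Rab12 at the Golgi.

With Golgi signal G and cytosolic signal C, the score is roughly (G + C)/C. Overexpression inflates C, whichever terminus bears GFP, pushing scores toward one despite real binding. Fixation makes C permanent, so it must be lowered beforehand.

Open the living cells with digitonin (40 µg/mL in acetate buffer, 5 minutes, on ice), rinse the soluble protein away, and fix afterward. Rab12 that resists extraction can then stand out. Since laboratories report uneven success, first compare extracted and untreated wells for reduced haze and intact Golgi shape.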